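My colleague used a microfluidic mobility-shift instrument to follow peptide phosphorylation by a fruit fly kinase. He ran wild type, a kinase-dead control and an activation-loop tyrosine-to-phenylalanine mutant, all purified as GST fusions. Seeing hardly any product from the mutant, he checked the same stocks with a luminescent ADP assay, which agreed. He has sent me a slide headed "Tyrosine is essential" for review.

That heading could blame the residue for a failure peculiar to one construct. Both instruments measured the same fusion, and a mutant that is nearly silent with GST can work with MBP, even when wild type works with either.

He should purify all three proteins with both tags in parallel, also testing portions with the tag removed. Using equimolar enzyme and linear rates, he should subtract the kinase-dead background and divide mutant by wild type within each format. Only consistently near-zero ratios justify "required in vitro." Meanwhile, the slide should name GST and say "provisional."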